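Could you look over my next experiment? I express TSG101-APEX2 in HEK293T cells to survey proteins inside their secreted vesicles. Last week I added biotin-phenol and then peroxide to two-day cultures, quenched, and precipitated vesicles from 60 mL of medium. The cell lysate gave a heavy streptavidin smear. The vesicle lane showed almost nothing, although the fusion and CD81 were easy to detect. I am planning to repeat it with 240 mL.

Stay at 60 mL for now, and move the labelling to after the precipitation. You are already recovering vesicles that carry the enzyme, but they can escape biotinylation while spread through culture medium, perhaps through simple dilution. Scaling up would probably just collect more unlabelled vesicles.

Harvest untreated medium and remove cells and debris with spins of 300 × g (10 minutes) and 2,000 × g (20 minutes). After concentrating about tenfold on an ultrafilter, divide it and make two polymer pellets.

Leave both unlysed and overlay them with 500 µM biotin-phenol for 30 minutes. Give just one of them 1 mM H2O2 for a minute. Quench and wash each with 10 mM ascorbate, 5 mM Trolox and 10 mM azide, pipetting down the wall to protect the pellets. Extract in quencher-supplemented RIPA and load about 25 µg per lane for streptavidin-HRP.

A broad, peroxide-dependent smear is your signal to proceed. I cannot promise a particular gain, as the evidence is only qualitative. Increase the volume if the fusion becomes scarce despite careful handling.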